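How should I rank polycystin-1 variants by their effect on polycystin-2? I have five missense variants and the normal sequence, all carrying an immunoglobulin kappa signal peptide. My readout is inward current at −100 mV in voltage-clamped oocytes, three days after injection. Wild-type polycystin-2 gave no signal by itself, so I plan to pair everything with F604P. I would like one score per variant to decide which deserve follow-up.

Most people would divide each co-expression current by that of F604P alone. That score could turn your ranking upside down. Your form of polycystin-1 roughly doubles wild-type current and surface expression, but it reduces inward current through F604P without changing surface levels. An inactive variant could therefore look like your best activator.

Build the score on wild-type polycystin-2, which you probably just recorded too soon. Inject 90 ng per oocyte and wait seven days, as this amount is still undetectable at days 3–5. From each batch, prepare the channel alone, the channel with normal polycystin-1, the channel with each variant, and water controls. Record in buffered 100 mM NaCl without added calcium.

The schedule rests on one laboratory's experience, and old oocytes can leak. First confirm that the channel-only current exceeds the water controls and is suppressed by the dominant-negative mutant D643K at a 1:1 mRNA ratio.

Then calculate (I_variant − I_alone)/(I_normal − I_alone) within each batch. A score of one means normal enhancement, and zero means none.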